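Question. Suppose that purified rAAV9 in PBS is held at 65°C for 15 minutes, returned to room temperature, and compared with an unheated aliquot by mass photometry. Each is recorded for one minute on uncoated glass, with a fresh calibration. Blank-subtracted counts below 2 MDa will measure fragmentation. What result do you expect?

Model answer. Thermal drift is no concern, since the sample has cooled before recording. However, detection depends on particles meeting a surface, and the treatment may change how they adhere. If brief contacts generate false signals, the background will change with treatment and be missing from any blank.

Intact rAAV8 gives broad low-mass counts, probably through such contacts. Heating above roughly 60°C makes it stick and suppresses them. If rAAV9 behaves similarly, which is only a suspicion, the count could fall despite real damage, wrongly suggesting heat tolerance. Released DNA could push it up, so the net direction is uncertain.

These counts therefore need not be fragments, even after blank subtraction. Keep negative masses for both aliquots, and calculate unbinding as a fraction of all capsid events. Suspect an artifact if the spreads on both sides of zero follow that fraction. Test any genome-sized peak with nuclease, and report fragments only if sedimentation velocity at 230 and 260 nm confirms material slower than capsids.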